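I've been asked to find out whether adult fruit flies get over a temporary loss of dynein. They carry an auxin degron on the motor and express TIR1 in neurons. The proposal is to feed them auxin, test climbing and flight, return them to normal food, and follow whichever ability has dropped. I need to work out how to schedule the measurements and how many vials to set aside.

Following only what has dropped worries me. In C. elegans, kinesin-1 returns slowly after auxin, and swimming can fail during washout while crawling recovers. That isn't established for fly dynein, so I'll treat it as a risk to check. I'll keep the feeding short, then blot heads and test both climbing and flight at withdrawal and 24 and 48 hours later. Each time needs age-matched untreated flies of this stock and auxin-fed TIR1-only flies. If dynein stays low, I'll treat them as still depleted and shorten the feeding. If it returns and nothing worsens, I'll read that as recovery.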